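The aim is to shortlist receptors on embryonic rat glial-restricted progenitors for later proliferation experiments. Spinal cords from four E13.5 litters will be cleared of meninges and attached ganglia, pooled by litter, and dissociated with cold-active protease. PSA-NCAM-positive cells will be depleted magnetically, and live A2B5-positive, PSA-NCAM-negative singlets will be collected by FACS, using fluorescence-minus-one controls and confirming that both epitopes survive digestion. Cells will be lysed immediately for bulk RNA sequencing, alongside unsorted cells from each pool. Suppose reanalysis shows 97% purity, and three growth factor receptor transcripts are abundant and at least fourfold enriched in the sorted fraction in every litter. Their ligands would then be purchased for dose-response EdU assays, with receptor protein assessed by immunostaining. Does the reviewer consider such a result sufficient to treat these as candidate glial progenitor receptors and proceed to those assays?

A shortlist needs enough evidence to make the next experiment worth its cost, so I am looking for anything that would make these three receptors poor bets. The most direct danger is that their transcripts come from other cells. Removing meninges and ganglia eliminates two likely sources, and excluding PSA-NCAM twice deals with neuronal precursors. That exclusion would fail if digestion stripped the epitope, but its survival is being confirmed, and the gates have appropriate controls.

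Could the remaining 3% supply the signal? Those cells would have to express the receptors very strongly and also be concentrated by the sort, enough to give abundant transcripts and fourfold enrichment in all four litters. That is possible, but much less likely than expression by the main population. A2B5-positive cells need not be uniform, and bulk sequencing cannot say whether all or only some carry a receptor. The planned immunostaining will address that, and expression in a subset would still merit candidacy.

Handling could also change transcription. Cold digestion and immediate lysis leave little opportunity for it, and the unsorted comparison shares the dissociation. Sorting adds some stress, but that chiefly induces immediate early and heat shock genes and is a weak explanation for three abundant receptor transcripts. Chance selection from a large gene list worries me little when the counts are high and a large effect recurs in each independent litter.

There remains the gap between having a transcript and responding to a ligand. A receptor might be poorly translated, or govern survival or differentiation instead of division. Those are the uncertainties that staining and dose-response EdU assays are meant to narrow. Further profiling beforehand would consume animals and time without showing whether any ligand drives proliferation.

I consider the result sufficient. I am confident that all three would be reasonable candidates, though any might prove not to be mitogenic, and I would buy the ligands and proceed as planned.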